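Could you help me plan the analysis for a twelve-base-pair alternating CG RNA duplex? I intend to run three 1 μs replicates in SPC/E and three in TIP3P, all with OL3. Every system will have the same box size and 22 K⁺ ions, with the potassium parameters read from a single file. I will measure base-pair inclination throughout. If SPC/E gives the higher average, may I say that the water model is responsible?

Yes, provided the gap exceeds the spread among your replicates. Such a claim goes wrong when each water model brings its own matched ion parameters. In this kind of duplex, much of the extra inclination in the SPC/E setup then comes from the ions, and you need to exchange the ion sets in both directions to separate the causes. Your potassium parameters come from one file, however, and your box size and ion count are fixed. Water is the only thing you change, so your six runs already answer the question.

Run them as planned. Discard the equilibration period, leave out the two terminal base pairs at each end, and average the inclination over the central eight pairs in each replicate. Then subtract the TIP3P mean from the SPC/E mean and compare that difference with the scatter of the replicate means. Name the potassium parameter set in your methods. If the difference stands clear of the scatter, report it as an effect of the water model. Otherwise, report that you resolved no difference.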